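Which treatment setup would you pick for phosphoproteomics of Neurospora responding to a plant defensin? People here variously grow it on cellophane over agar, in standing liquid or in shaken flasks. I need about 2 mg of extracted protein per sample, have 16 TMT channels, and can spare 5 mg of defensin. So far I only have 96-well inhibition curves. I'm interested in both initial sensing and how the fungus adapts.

I'd pick small shaken flasks, which give even exposure, enough biomass and fast harvesting. Cellophane is better for colony-edge questions, but dosing is less certain. Standing liquid resembles your plates, but forms mats that see the defensin unevenly.

Grow 10^6 conidia/mL in 25 mL of your assay medium for 12 to 16 hours at 25 °C and 180 rpm. Aim for roughly 200 mg of blotted mycelium, and confirm with a trial extraction that it gives 2 mg of protein.

Use the 16 channels for defensin and vehicle at 5 and 60 minutes, with four biological replicates each. That covers sensing and early adaptation in one plex. If you later study long-term adaptation by dosing at inoculation, titrate separately in the final flasks to well below 1/100 of the plate MIC. Some antifungal proteins are far more potent under those conditions and can leave nothing to harvest, though your defensin may differ.

Plate curves may misjudge the dose for shaken mycelium in either direction, so first try 0.25, 0.5, 1, 2 and 4 times your IC50 in 5 mL cultures, then confirm at 25 mL. Choose a dose that slows growth, allows recovery and gives little propidium iodide staining, and move the late sample if recovery starts later. Eight treated flasks total 200 mL, so reserving 1 mg for pilots caps you at 20 µg/mL. If you need more, concentrate the mycelium into 10 mL, let it settle down for an hour with shaking, and pilot at that density.

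Filter and freeze within 30 seconds, without washing, since handling activates stress kinases. Lyse in hot SDS or urea with phosphatase inhibitors, and keep some unenriched labelled digest to correct for protein abundance.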